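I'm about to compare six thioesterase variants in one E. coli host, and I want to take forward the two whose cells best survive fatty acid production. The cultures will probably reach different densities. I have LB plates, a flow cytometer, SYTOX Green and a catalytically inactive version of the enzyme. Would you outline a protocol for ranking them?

The most important choice is when to stop counting. Some fatty-acid-producing E. coli are reported to keep forming colonies for around five days, while the same host with a different thioesterase is finished after two nights. An overnight count would shortchange such strains. It hasn't been shown that this reorders a ranking, but comparing your first and last counts will tell you for your variants.

1. Grow replicate cultures of all six variants and the inactive control, and sample them at the same time after induction.
2. Measure flow cytometry events per mL in each sample so that you can correct for density.
3. Spread several tenfold dilutions on antibiotic-free LB agar. Cover a wide range, because in a poor survivor only a few percent of cells may form colonies. Add a diluent-only plate to expose contamination.
4. Incubate for one night at 37°C. Count the colonies and dot their positions on the base of each plate.
5. Move the plates to room temperature in a loosely closed bag to limit drying. Recount daily through day five, and carry on with any strain that is still gaining colonies.
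6. Calculate colony-forming units per mL as the final count multiplied by the fold dilution and divided by the mL plated.
7. Divide that value by events per mL, and view each variant beside the inactive control.

Keep the variants whose plates look sparse at first. A slow strain can finish with several times as many colonies per cell as a fast one, though it can also end up just as low.

Don't substitute SYTOX Green to save the week. In these producers, more cells have intact membranes than can form colonies, sometimes by a factor of about twenty.

Take forward the two variants with the most colony-forming units per event after every count has leveled off.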